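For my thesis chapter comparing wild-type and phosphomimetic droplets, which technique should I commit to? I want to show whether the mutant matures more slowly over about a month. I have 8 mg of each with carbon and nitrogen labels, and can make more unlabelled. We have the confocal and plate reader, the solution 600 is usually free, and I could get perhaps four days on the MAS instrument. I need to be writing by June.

Commit to confocal FRAP, with MAS as supporting evidence. Showing slower maturation takes many time points and independent repeats, which unlabelled protein and your own microscope can supply and four MAS days can't.

1. Spend a week on a pilot. Find one buffer in which both proteins form droplets, and measure their saturation concentrations, because a phosphomimetic may seem to age slowly simply because it condenses less.
2. Run both variants side by side, ideally from three independent preps, with about 1% dye-tagged protein. Use sealed, passivated chambers, a fixed temperature and 0.02% azide.
3. Measure on days 0, 1, 2, 4, 7, 14, 21 and 28. Bleach the same small spot size in 10 to 15 similarly sized droplets, and record fusion where you see it. Compare how fast the mobile fraction falls, treating each prep as one replicate.
4. Run a thioflavin T plate in parallel, at about 20 µM dye. It's cheap evidence of amyloid-like structure, though a flat trace doesn't exclude gelation.
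5. Book MAS now as two blocks of two days, a month apart. Record CP, INEPT and direct carbon spectra of both variants, fresh and aged, and use spare time for a 2D of the aged samples. Allow about 5 mg each, rotor permitting, and age them in sealed, weighed rotors. Match the fresh samples' ages, since solid can appear within hours. Judge maturation by CP relative to direct carbon, because INEPT can rise despite accumulating solid, probably as the remaining liquid protein tumbles faster. That may not hold for your protein, so check whether the aged INEPT lines are stronger and narrower.

The solution 600 becomes the better main method if the droplets are too small to bleach, barely recover even when fresh, or are altered by the dye. Your remaining labelled protein would cover an HSQC series, though signal loss shows only that protein has become invisible, so pair it with a pelleting assay. The plate reader could lead instead if the pilot gives clean, reproducible thioflavin curves.

Start the main series by early March to leave room for one full repeat, and overlap the replicates. Freeze a gel sample at every time point, since unequal degradation could easily pass for a difference in maturation.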